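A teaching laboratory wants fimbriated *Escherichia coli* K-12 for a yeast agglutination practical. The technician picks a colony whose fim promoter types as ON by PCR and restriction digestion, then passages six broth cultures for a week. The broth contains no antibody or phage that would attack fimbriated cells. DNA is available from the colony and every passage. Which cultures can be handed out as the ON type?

Begin with how another type arises. Recombinases invert the promoter spontaneously, and selection only changes which descendants prosper. Removing selection therefore leaves the source of OFF cells intact.

If a fraction r switches each generation, the fraction that has never switched after g generations is (1 − r)^g. Ignoring reversal, the OFF fraction is 1 − (1 − r)^g, or about rg when small. This assumes a pure start, equal growth and a known rate, so it cannot certify purity. It does show that the chief remedy is fewer generations.

Next, PCR copies both orientations, so a mixed culture gives both digest patterns. Each pattern sums to the amplicon length, and together they exceed it. Run every culture, cut and uncut, beside the starting DNA, and exclude partial digestion.

Finally, n cloned amplicons all miss a variant at fraction f with probability (1 − f)^n. Five miss a 20 percent variant about a third of the time.

Type the passages in order, and use the earliest that supplies enough cells of acceptable purity.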